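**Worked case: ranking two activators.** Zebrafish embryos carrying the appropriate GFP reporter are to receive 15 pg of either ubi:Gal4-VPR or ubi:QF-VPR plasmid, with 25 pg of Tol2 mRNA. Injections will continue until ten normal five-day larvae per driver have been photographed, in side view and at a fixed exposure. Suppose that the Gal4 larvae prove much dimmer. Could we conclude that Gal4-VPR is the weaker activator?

Notice that an animal enters this comparison only after living for days with the protein being assessed. If a protein harms those that make most of it, the remaining animals understate what it can do. Filling a fixed quota conceals the loss, because the final groups are equal however many were discarded.

The two groups here pass through very different filters. Most embryos tolerate this dose of integrated, ubiquitous QF-VPR, but almost none survive Gal4-VPR. As the activation domains are identical, the Gal4 DNA-binding domain is implicated, through a mechanism still unidentified. Any ten normal Gal4 larvae would be rare exceptions that probably express little driver. Their dimness would not establish weak activation, and in fact the two drivers activate reporters similarly in the first hours.

Further injections would only collect more such exceptions, so the design must change. Compare activation within hours, delivering both drivers in the same way, for example as mRNA. Assess tolerance separately, with 1, 3, 7.5 and 15 pg of each plasmid plus transposase, recording every embryo as normal, deformed or dead through day five. Include transposase alone and a frameshifted driver with transposase, which should both be harmless if the protein is at fault. For work needing broad expression on day five, choose QF-VPR.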